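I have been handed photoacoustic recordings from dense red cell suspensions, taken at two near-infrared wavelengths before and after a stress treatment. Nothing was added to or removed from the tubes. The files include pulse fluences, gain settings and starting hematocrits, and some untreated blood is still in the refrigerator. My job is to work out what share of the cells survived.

My instinct says that released hemoglobin still absorbs, so breakage should be invisible. At these cell densities, though, apparent hemoglobin declines about as fast as intact cells disappear, perhaps because scattering weakens. That gives me my measure. I will normalize for fluence and gain, unmix oxyhemoglobin and deoxyhemoglobin, and sum them. Dividing each treated sum by its own baseline estimates survival, and multiplying that ratio by starting hematocrit estimates intact hematocrit. Since this has not been widely verified, I will blend the spare blood with known amounts of its lysate and correct against that curve.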